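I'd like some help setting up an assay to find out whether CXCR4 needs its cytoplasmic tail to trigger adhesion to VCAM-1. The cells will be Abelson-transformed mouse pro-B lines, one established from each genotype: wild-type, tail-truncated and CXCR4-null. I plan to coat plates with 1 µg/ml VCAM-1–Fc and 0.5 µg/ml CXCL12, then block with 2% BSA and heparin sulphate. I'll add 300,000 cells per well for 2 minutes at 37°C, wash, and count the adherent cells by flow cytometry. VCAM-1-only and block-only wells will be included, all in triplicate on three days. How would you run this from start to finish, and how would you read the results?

Let's start with what we are measuring, which is the extra adhesion that CXCL12 produces within each line. Separately derived lines could differ in VLA-4, but our VCAM-1-only wells account for baseline binding. A difference would mislead us mainly if one line could barely adhere or was already at its ceiling. Pro-B cells generally carry plenty, and we can check with α4 staining and manganese-stimulated wells. CXCR7 is less worrying, since it couples poorly to Gi and is unlikely to trigger adhesion this quickly.

Timing needs some care. Cells settle only a fraction of a millimetre in two minutes, so we should spin them onto the surface.

We coat with VCAM-1–Fc with or without CXCL12, block, and rinse away soluble blocker. We rest the cells in serum-free buffer containing calcium and magnesium, and stain a sample for CXCR4 and α4. We then add 300,000 per well, spin for about 15 seconds, and give them two minutes at 37°C using prewarmed plates and buffer. After washing all wells identically, we detach with EDTA and count against beads, alongside an input sample.

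We express counts as percentages of input, confirm that block-only binding is low, and subtract each line's VCAM-1-only value. Wild type should show a clear increase and null cells none. If truncated cells resemble the null despite surface CXCR4 and good manganese-induced binding, the tail is needed, which restoring full-length receptor would confirm. A wild-type-sized or larger increase means it is dispensable, and an intermediate one means it contributes.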